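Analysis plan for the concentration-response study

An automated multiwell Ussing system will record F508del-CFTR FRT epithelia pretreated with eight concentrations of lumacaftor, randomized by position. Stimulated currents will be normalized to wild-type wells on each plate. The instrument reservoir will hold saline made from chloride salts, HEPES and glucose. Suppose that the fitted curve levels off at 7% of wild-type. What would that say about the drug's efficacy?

Before interpreting the plateau, we will repeat the recordings in Krebs-Ringer with 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄ and apical sodium. The reservoir saline omits phosphate, which lowers lumacaftor-rescued current roughly 2.5- to 4-fold. Wild-type current is not detectably affected, so plate normalization should leave that gap intact. A 7% plateau would therefore describe efficacy in that saline only.

No multiplier will be applied to the original values. We will refit the curve to the new CFTRinh-172-sensitive currents and report its plateau, labeled with the buffer, as the primary estimate.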